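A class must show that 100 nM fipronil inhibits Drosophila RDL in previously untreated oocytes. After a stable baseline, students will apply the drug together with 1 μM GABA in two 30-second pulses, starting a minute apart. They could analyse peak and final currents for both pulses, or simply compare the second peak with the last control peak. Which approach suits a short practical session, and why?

Model answer: The shorter approach judges a developing response at one late point. That is risky when an early effect fades or reverses before the reading is taken. Lotilaner behaves this way on the same receptor: arriving with low GABA, it increases the first peak to about 130% of control, although the second falls to about 70%.

For the late reading to conceal such an effect, however, there must be a passing phase to conceal. Fipronil inhibits during the first pulse and more strongly during the second, so the extra measurements would all point the same way.

The simple comparison is therefore the better use of the session. Students should divide the second peak by the last control peak, and expect a little over a third of the current to remain.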